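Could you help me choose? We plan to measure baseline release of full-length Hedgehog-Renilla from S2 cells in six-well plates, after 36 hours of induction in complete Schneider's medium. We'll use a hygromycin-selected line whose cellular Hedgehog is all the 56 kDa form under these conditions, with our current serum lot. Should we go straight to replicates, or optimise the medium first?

You're measuring performance on a diet presumed adequate, and a hidden deficiency can look like the biology under study. Early-weaned mouse pups fed only recovery gel seem stressed by maternal separation, when they are possibly malnourished.

With Hedgehog, the missing nutrient would be cholesterol, which fly cells must import and the precursor needs for self-cleavage. A shortage leaves 80 kDa precursor inside cells, lowering apparent release and mimicking retention by the anchor.

But your 56 kDa form is the cleaved product, and it's all you have. Processing is already complete, so there's no backlog for richer medium to clear. Go straight to replicates with that line, serum and schedule. Collect medium and cells at 36 hours, and report medium activity divided by lysate activity.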